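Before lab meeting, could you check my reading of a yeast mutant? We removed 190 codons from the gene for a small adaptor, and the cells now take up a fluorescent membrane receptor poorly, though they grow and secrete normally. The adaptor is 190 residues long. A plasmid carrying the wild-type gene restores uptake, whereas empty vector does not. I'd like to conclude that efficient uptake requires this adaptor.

Go ahead with that conclusion. Large deletions become hard to interpret when they leave a shortened protein, whose surviving segments may be disabled or wrongly spaced. Crediting the missing region then requires finer deletions, fragments and length-matched replacements. You removed all 190 residues, so no such segment survives, and your rescue ties the defect to the gene. Plot uptake for wild type, mutant with empty vector, and rescued mutant, showing replicate cultures measured together. Then report that the adaptor is required for efficient uptake of this receptor.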